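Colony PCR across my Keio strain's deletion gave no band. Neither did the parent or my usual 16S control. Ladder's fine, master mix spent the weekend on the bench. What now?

The master mix is the likeliest culprit. With the 16S control failing too, this result says nothing about your deletion, so repeat it with a fresh aliquot.

1. The mix may have gone off, although many Taq mixes survive a weekend, so check it alongside the new one.
2. Too much colony or a little agar can inhibit every reaction. Touch a fresh colony, suspend it in 50 µL water, heat at 95 °C for ten minutes and use 1 µL per 25 µL reaction.
3. The setup or program may have been wrong. Check that primers went in at 0.2 to 0.5 µM each and nobody edited the cycling. For Taq, use 30 cycles, annealing around 55 °C and a minute per kb, plus any hot-start activation.

To separate these in one run, test old and fresh mix with 16S primers on both boiled cells and a DNA prep that has worked before. If only fresh mix works, bin the old one. If only purified DNA works, dilute the lysate tenfold. If nothing works, try fresh primer dilutions, new water and another cycler.

Include the mutant and parent with fresh mix so you may finish today. With flanking primers, the Keio cassette gives about 1.3 kb plus the flanks. If your gene is a similar length, pair a flanking primer with the kanamycin primer k1 or k2, as orientation requires, for a band only in the mutant.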